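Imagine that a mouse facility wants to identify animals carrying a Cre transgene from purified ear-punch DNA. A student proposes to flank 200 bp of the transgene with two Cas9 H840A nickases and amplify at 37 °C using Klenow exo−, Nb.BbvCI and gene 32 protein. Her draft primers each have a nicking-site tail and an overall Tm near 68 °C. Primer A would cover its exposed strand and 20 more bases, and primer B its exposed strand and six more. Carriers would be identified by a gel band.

Question 1. Do the matching overall Tm values show that the pair is ready to use?

No. The important quantity is the Tm of each 3′ overhang, meaning the bases that go beyond the exposed flap into the duplex between the Cas9 sites. Both must exceed 50 °C for exponential amplification. That is known for PCR fragments and purified human and soybean DNA, and purified mouse DNA calls for the same design. Primer B's six bases fall far short, so she should expect carriers to be missed. Primer A may be adequate, depending on its GC content, but it cannot make up for B.

Question 2. How should she revise the primers?

She should keep each 5′ tail with its nicking site, followed by the flap-binding segment, for which a Tm of about 40–56 °C can work. Next she should mark where the flap ends, copy out only the primer bases on the 3′ side of that point, and predict their Tm. If it is 50 °C or lower, she adds the next target-matching base and recalculates, repeating until it is higher. The finished overhangs will probably be 15–25 bases long. If A's overhang were to score 55 °C, for example, she would leave A alone and extend only B.

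Question 3. How should she run and score the revised assay?

She should first incubate each DNA sample with the two guide-loaded nickases for 15 minutes. She then adds the amplification mix, with final concentrations of 50 nM for each primer and 8 µM for gene 32 protein, the amount used for genomic DNA. After 90 minutes at 37 °C, she runs the products beside a known carrier, a no-Cas9 control and a no-template control. Punches yielding little DNA will give more short non-specific products, so band size matters. She should record a mouse as a carrier when its band matches the known carrier's and is missing from both negative controls.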